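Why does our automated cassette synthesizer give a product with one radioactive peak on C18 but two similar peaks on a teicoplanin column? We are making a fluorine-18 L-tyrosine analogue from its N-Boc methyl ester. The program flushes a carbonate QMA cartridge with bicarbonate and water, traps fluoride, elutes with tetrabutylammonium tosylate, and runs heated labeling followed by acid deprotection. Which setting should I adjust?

Such paired peaks typically arise when base removes the alpha proton during heating, producing both enantiomers. Confirm this with a racemic standard, and check the precursor too. Automation leaves the chemistry unchanged: tosylate displaces basic anions from the cartridge and scarcely protects a Boc methyl ester. Program a water-only rinse, since bicarbonate makes the eluate more basic. Above all, load an N-trityl tert-butyl ester, which should give almost exclusively one enantiomer, whereas a Boc tert-butyl ester helps only partly. That ranking is approximate, so repeat the chiral analysis afterward.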